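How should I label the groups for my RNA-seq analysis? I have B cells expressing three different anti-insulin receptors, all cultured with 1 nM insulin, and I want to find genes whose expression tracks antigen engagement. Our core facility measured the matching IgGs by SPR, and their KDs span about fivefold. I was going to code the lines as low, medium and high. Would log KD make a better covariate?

Use occupancy measured on your cells. Both proposed codings inherit the soluble IgG ranking, which can be wrong for membrane receptors, even with monomeric insulin and matched expression. That could reverse your gene trends.

Gate on equal surface immunoglobulin using a Fab, then titrate insulin to saturation with quick, uniform washes. Your covariate is (signal at 1 nM − background)/(plateau − background). Support it by timing the loss of labeled insulin in excess unlabeled competitor. Evidence for reversals is slim, so your order may hold, but trust the cells if it changes.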